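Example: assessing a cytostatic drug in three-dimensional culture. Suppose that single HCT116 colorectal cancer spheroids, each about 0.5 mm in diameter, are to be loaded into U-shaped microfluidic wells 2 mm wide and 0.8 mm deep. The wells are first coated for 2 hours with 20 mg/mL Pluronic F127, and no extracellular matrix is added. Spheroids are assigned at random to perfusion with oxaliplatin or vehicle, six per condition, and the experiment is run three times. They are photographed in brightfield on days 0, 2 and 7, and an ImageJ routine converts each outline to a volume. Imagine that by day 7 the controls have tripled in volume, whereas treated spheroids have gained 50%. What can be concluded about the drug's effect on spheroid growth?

Oxaliplatin strongly slowed spheroid growth. Treated spheroids gained 50% against the controls' 200%, which is a 75% reduction in volume gained and leaves them half the control size at day 7.

Outline measurements would mislead if spheroids spread across the floor or were squeezed by the well. However, Pluronic prevents attachment, no matrix is present to support spreading, and a tripled spheroid is only about 0.72 mm across, so it still fits. The treated diameter, about 0.57 mm, is easily distinguished from that. Random assignment and vehicle perfusion attribute the difference to the drug. Provided the three runs agree, this is clear inhibition of net growth, whether through slower division, cell death or both.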